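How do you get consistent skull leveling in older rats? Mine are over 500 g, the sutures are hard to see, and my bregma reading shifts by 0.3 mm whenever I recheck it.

A 0.3 mm shift means either the head is moving or you're choosing a different point each time. Rule out movement first by parking the tip just above an ink dot and pressing gently on the skull. If the dot moves, reseat the ear bars and check the incisor bar and nose clamp. With heavy rats, it helps to raise the body on a pad so it doesn't pull on the neck.

If the head is solid, scrape off the periosteum, swab with 3% hydrogen peroxide, rinse and let the bone dry. The sutures usually stand out under low, angled light. Define bregma as the intersection of the midline with a best-fit curve through the coronal suture, ignoring local wiggles. Mark bregma and lambda once with a fine pen, and use those dots for every recheck.

Bring their heights within 0.1 mm, then match points 3 mm either side of the midline, staying inside the temporal ridges. Judge contact under magnification. Every tilt adjustment moves bregma, so take your final zero only after leveling.

If the sutures remain unreadable, use interaural zero, starting with the incisor bar about 3.3 mm below it. The standard atlas is based on rats of about 290 g, so confirm your coordinates with dye in one or two animals of your size.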